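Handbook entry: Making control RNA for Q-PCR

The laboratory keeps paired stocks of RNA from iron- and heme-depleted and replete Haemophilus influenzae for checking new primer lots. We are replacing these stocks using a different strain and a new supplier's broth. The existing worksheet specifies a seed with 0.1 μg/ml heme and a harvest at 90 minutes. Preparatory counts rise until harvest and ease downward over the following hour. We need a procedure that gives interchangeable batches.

RNA from heme-starved cells can become too variable for Q-PCR while viable counts are still at their peak. Even a slight, repeatable decline afterward puts the harvest in question. Do not approve a batch because growth looked normal at collection. Correct the seed and prepare it again.

1. Set up seeds in brain heart infusion with 10 μg/ml NAD at several heme levels, including 0.1 and 2 μg/ml, for two hours at 37°C. Sensitive strains may need about 2, but each new strain or medium requires retesting.
2. Wash once in phosphate-buffered saline with 0.1% gelatin to limit carryover. Start cultures at about 2 × 10⁷ CFU/ml in broth containing NAD and 150 μM deferoxamine, without added heme, so that both iron and heme are restricted.
3. Take viable counts every 30 minutes through at least 150 minutes. Heme reserves probably fail before plating shows it, so stopping at harvest would hide the warning.
4. Measure total RNA and target transcript yields from independent cultures at every proposed harvest, however early. The onset and extent of RNA failure are poorly documented, so an earlier harvest cannot be assumed safe. Do this before pooling, which would conceal variation.
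5. Confirm that hitA, tbp1 and hxuC increase during depletion and decrease once iron and heme are restored, with ompP2 unchanged. This shows that the stock reflects specific regulation. Use 2^(−ΔΔCt), where ΔCt is target minus gyrA Ct and ΔΔCt is depleted minus replete ΔCt. Expect at least severalfold induction.
6. Enter on the worksheet the lowest seed level that passes the viability, reproducibility and regulation checks. Label every stock with it, because batches seeded differently may have experienced different degrees of starvation.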